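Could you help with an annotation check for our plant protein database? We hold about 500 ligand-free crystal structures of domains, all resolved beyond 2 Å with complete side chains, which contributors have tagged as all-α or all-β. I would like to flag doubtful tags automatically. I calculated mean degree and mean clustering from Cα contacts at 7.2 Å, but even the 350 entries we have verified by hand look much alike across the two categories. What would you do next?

Most people would add richer features, such as how far apart contacting residues lie in sequence, on the assumption that two averages discard too much. Your main obstacle is more likely the 7.2 Å radius. It admits triangles in sheets as well as helices. At about 5.5 Å they persist chiefly in helices, and your existing features should become informative.

Start with the verified entries and put some entire families aside. Recalculate contacts at radii from 5.0 to 8.5 Å, preserving sequence neighbours and moving in tenths of an ångström between 5 and 6. Expect only a slim window, because by 5.0 Å you are left with little more than the chain.

At each radius, obtain mean degree as 2 × links/residues. For clustering, take each residue's d neighbours, count the t links between them, and average 2t/[d(d−1)] over the domain. Feed both values into a logistic regression and let the training families determine the radius. Then check each category's accuracy on the families you put aside, and note the span of radii that works.

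Since you have full side chains, you can also build a more forgiving network. Allow a link only for chain neighbours, main-chain or side-chain hydrogen-bond donor–acceptor pairs within 3.8 Å, hydrophobic residues with side-chain carbons within 5.0 Å, opposite charges with side-chain nitrogen and oxygen within 6.0 Å, or disulfide sulfurs within 2.2 Å. Accepting all atomic contacts loses the distinction. Tune hydrogen bonds first: about 3.4–5.0 Å is usable, while 3.2 Å is too strict. The hydrophobic distance matters little.

Finally, run the chosen model on the unverified entries and inspect those whose tags disagree with it. Your reserved families will show how many false alarms to expect. Mixed α+β and α/β domains can resemble either category, so this check will not reliably catch them.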